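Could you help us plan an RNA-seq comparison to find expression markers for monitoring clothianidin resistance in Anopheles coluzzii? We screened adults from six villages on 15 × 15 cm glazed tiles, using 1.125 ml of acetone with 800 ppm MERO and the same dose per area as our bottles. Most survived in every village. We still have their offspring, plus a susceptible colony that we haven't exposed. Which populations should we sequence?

Hold the sequencing until you know that any population is resistant. Unlike insecticides in plain acetone, those needing MERO can be 10 to 200 times weaker on tiles, so your susceptible colony might survive that screen too.

1. Expose the colony to your present recipe. Survival points to the assay.
2. Fix MERO before adjusting the dose, because clothianidin on tiles is especially sensitive to it. Try 2000 ppm, provided that MERO-only controls show tolerance.
3. Calibrate the colony in fivefold steps from 500 to about 0.006 mg/m², dividing by 50 for mg/ml. Use one hour of drying, 30 minutes of exposure and scoring at 24 hours. Keep the full range, since the evidence is limited and concerns another species.
4. Add intermediate doses, verify a plateau near 100% across independent coatings, and take twice the LC99.9 as a provisional dose.
5. Rescreen the villages under identical conditions, alongside susceptible controls and standard bottles.

Sequence populations whose resistance holds up in bottles. If the formats disagree, use topical application to bypass the surface.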